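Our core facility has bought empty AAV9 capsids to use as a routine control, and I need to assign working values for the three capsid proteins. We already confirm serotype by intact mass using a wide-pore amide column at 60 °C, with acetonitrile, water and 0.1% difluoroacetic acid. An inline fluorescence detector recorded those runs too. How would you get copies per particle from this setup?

Fluorescence cannot tell which protein is emitting when two elute together, so your values depend on separating VP1 from VP2. Your identity assay tolerates overlap because it distinguishes masses. With AAV2, a 60 °C amide-HILIC run can show three reproducible peaks yet understate VP1:VP2 about twofold relative to a cool run, where retention and separation improve.

I would start your composition assay at 25 °C with a shallow gradient and a longer collection window. The evidence is narrow and comes from AAV2, so inject your AAV9 at 45 and 60 °C as well. Keep the temperature that best resolves the pair with acceptable recovery and carryover. Area passing between them at a steady total signals overlap.

Confirm peak identities by mass, then use copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A for fluorescence area and W for AAV9 tryptophan counts. For comparison, sum extracted ion areas over each protein's proteoforms and normalize to 60. Mass spectrometric ratios can also shift with temperature, so regard neither result as absolute. Your identity runs can stay at 60 °C.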